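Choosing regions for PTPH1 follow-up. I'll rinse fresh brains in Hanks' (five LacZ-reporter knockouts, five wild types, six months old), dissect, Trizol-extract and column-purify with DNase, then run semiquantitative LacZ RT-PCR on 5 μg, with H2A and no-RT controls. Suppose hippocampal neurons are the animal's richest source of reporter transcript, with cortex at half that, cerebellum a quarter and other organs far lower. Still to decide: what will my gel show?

My bands will reflect amplifiable LacZ sequence in the extract, whichever cells supplied it. A Hanks' rinse leaves blood inside vessels, so could that contribute? Blood is roughly a few percent of brain volume and is poor in RNA compared with brain tissue. It would need exceptionally high reporter expression to compete, yet hippocampal neurons are the richest source and other organs, including blood-rich ones, are far lower. If brain cells expressed nothing, I would expect at most faint, similar bands across regions.

Genomic LacZ could give the same product, but DNase should remove it and the no-RT lanes would expose any remainder. A PCR plateau could flatten a fourfold range, which is only about two cycles, so I would read the gel in the exponential phase, as semiquantitative PCR requires.

I expect LacZ bands in the knockouts that are strongest in hippocampus, intermediate in cortex and weakest in cerebellum, roughly 4:2:1 relative to H2A, with cell composition and staining making the ratios approximate. Wild-type samples should lack LacZ, H2A should be similar across samples, and no-RT lanes should be blank. I would follow up hippocampus first, then cortex.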